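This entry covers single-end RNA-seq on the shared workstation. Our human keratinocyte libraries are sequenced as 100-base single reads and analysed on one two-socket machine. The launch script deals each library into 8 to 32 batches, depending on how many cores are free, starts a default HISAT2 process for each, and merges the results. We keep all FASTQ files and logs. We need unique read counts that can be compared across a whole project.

1. Fix the number of processes for the project, ideally at one multithreaded process per socket. Even on one machine, each process learns splice sites separately. Those sites seem mainly to supply alternative placements, so smaller batches pass off more multimapped reads as unique.
2. Run a typical library whole, in 8 batches and in 32. This brackets the script's past behaviour, which cannot be scaled linearly from one setting.
3. Work out 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments, because the overall rate hardly responds. For single reads, anticipate up to about one percent more unique reads and a few percent fewer secondary alignments, roughly half the paired-end effect or less.
4. Join unique reads by name, tally changed locations, and compare mismatch rates. A higher unique count alone does not show better placement.
5. Follow up opposite or much bigger shifts. The expected sizes are thinly supported and may vary with depth, read length and annotation.
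6. Realign older libraries at the fixed setting so that their counts are comparable.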